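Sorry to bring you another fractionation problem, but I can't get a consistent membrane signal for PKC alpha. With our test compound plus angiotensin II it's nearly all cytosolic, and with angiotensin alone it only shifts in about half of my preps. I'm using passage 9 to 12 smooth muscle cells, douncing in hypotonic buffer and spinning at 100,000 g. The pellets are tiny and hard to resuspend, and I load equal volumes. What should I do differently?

My best bet is that PKC alpha is falling off the membranes during the prep. Its binding depends on calcium and reverses quickly, so dilution into hypotonic buffer, especially with EGTA or EDTA, can erase the shift. Compare your usual buffer with a chelator-free version containing about 10 µM calcium, plus leupeptin or E-64 against calpain. Include unstimulated cells in both, since calcium itself can drive binding.

Timing is the next suspect, because translocation after angiotensin II can peak within a minute and then fade. Serum-starve overnight and try 100 nM for 0.5, 1, 2 and 5 minutes, stopping each dish individually with ice-cold buffer. Smooth muscle cells can also lose AT1 receptor responses with passage, so thaw an earlier vial, ideally passage 4 to 8.

Those tiny pellets probably add scatter too. Pool two or three 10 cm dishes, check breakage with trypan blue, and mark where the pellet will land. Dissolve it directly in 40 to 50 µL of 1 to 2% SDS buffer. Equal volumes are fine if you know what proportion of each fraction they represent, so you can calculate the percentage at the membrane. Blot Na/K-ATPase for recovery, warming that aliquot at 37 °C instead of boiling, and GAPDH for cytosolic carryover.

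To separate these quickly, run vehicle, angiotensin and 200 nM PMA (ten minutes) in duplicate, with parallel dishes for phospho-ERK at five minutes. Erratic PMA or Na/K-ATPase signals point to recovery. No ERK response to angiotensin points to the cells or peptide stock. If both controls work, pursue calcium and timing. Should it remain variable, switch to immunofluorescence or live imaging of PKC alpha-GFP, which avoids the lysis problem.

Your compound may really be blocking translocation, but only count experiments where angiotensin alone worked alongside it.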